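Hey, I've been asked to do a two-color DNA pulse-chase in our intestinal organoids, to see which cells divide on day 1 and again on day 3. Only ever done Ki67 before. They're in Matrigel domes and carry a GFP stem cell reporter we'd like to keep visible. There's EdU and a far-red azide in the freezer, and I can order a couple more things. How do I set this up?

I'd use EdU on day 1 and BrdU on day 3. Order BrdU, the anti-BrdU clone MoBU-1 (many others also recognize EdU), and chicken anti-GFP, since copper and acid both damage GFP fluorescence. You'll also need matching secondaries, copper sulfate and sodium ascorbate.

1. On day 1, give 2 µM EdU for two hours. Keep the dose low because EdU can stall later cycles.
2. Wash the domes three times for ten minutes in warm medium, then refeed. Avoid passaging during the chase.
3. On day 3, give 20 µM BrdU for two hours.
4. Release the organoids in cold PBS or recovery solution, using BSA-coated tips and tubes to prevent sticking. Fix in 4% PFA for 30 minutes and permeabilize in 0.5% Triton for 30 minutes.
5. Click for 30 minutes in PBS with 5 µM azide, 2 mM copper sulfate and 10 mM fresh ascorbate, added last. Wash well.
6. Expose the BrdU with 2 M HCl for 20 to 30 minutes at room temperature, then neutralize in 0.1 M borate, pH 8.5.
7. Block, incubate with both primaries overnight at 4°C, then use anti-chicken 488, anti-mouse 555 and DAPI. Collect confocal stacks.

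Pilot this with EdU-only, BrdU-only and unlabeled wells, all fully stained. The EdU-only well reveals antibody cross-reactivity, while comparing budding and BrdU counts with and without EdU reveals toxicity. If GFP staining doesn't survive the acid, substitute DNase I, starting around 100 U/mL in its magnesium-containing buffer for an hour at 37°C. If EdU slows growth, give BrdU first and EdU last.

Double-positive nuclei were in S phase on day 3 and come from cells in S phase on day 1. Short pulses miss many cycling cells, so extend both to four to six hours if these are scarce. Expose for dim EdU in the crypts, because each division halves the signal, and ignore bright shed cells in the lumen.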